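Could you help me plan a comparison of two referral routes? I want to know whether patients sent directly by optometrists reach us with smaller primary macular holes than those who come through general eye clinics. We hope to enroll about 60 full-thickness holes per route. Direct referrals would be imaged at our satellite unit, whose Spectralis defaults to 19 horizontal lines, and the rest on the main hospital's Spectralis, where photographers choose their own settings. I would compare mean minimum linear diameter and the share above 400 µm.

Make both sites scan the same way before you enroll anyone. The satellite's raster yields diameters averaging about 50 µm less than radial scans do. If the hospital photographers favor radial patterns, direct referral will seem to catch holes smaller even if it makes no difference. Your categories would suffer too, as about one hole in five changes size group with the mode.

Give both units a single instruction to acquire 24 radial sections, manually centered on the hole. Your grader should identify the section in which the hole is widest, then measure the narrowest gap there, keeping parallel to the pigment epithelium and away from any operculum. Make scan mode a required database field.

Don't try to reconcile the sites with a 50 µm offset. The difference is very variable between eyes, and that adjustment is unvalidated. If someone gets only a raster, report the raw value separately and mark it as possibly larger if it falls just short of a cutoff.

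Then run both of your referral comparisons on the radial diameters alone.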